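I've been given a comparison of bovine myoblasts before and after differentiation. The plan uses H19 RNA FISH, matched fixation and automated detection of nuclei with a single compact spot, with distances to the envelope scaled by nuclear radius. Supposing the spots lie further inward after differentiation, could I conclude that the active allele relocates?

The claim concerns one object, while the measurement follows another that can detach from it. Wherever that is so, a change in the marker's distribution can pass for a change in its source. I'm reminded of CD3, which transfers from activated T cells onto natural killer cells during contact, so that the stain turns up where there is no T cell.

For me, the gene could stay still while its RNA collected somewhere new, and I'd report a chromosome movement that never happened. In fetal pig muscle, single H19 spots usually lie apart from both loci, probably because the RNA travels. That makes cattle cells suspect, though it tells me neither the size nor the direction of any error.

So I could say only that the RNA focus lies further inward. To place the allele, I need RNA–DNA FISH at both stages. I'll hybridize the RNA undenatured, develop with tyramide, then denature and probe the locus in another colour. If spots consistently sit within about 1 µm of a locus at each stage, I'll compare the positions of those DNA signals. If many lie further off, I'll give up H19 RNA as a tag and report the active allele's position as undetermined.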